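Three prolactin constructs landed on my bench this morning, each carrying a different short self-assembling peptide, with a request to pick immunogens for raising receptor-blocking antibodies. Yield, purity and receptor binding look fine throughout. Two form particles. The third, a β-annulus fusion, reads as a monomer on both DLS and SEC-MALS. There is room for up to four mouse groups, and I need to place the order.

I am keeping the third. Both instruments examine dilute buffer, so their agreement cannot tell me how it behaves in tissue, and a fusion that looks monomeric can still be substantially more immunogenic. Slightly slower receptor dissociation or better lymph node retention at 72 hours would encourage me, but the evidence for those hints is thin, and I would include it without them. I will order four groups, covering all three fusions and unfused prolactin at matched dose and adjuvant, and let titers and receptor blocking decide.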